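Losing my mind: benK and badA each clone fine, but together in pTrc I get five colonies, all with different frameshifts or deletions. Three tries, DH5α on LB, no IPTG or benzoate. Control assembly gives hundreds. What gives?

Most likely the pair is toxic: pTrc leaks, BenK imports trace aromatic acids from LB, and BadA converts them to dead-end thioesters, draining CoA. Combined expression burden is the runner-up.

1. Rebuild with a benzoyl-CoA consumer that frees CoA on the same plasmid, ideally your downstream enzyme if E. coli supplies its cosubstrates. Even a slow one may keep up with trace substrate.
2. If you need the pair alone, try plating one transformation on LB, LB with 1% glucose, and M9 glucose with thiamine at 30 °C, allowing extra days for M9. Rescue by glucose implicates leak, while rescue only on M9 suggests something in LB. Pick small colonies too. If that fails, try a low-copy pBAD vector with glucose.
3. To confirm the cause, pair benK with full-length, catalytically dead BadA. Easy cloning implicates the chemistry rather than burden.

Keep miniprep cultures in whichever medium works, since an LB overnight could select mutants again. Check that clones retain both activities, since losing either also relieves toxicity.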